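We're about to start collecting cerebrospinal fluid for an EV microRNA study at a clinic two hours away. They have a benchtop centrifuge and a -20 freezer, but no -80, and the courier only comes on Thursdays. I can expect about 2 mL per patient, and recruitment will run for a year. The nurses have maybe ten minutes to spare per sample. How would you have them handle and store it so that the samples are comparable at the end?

I would spin on site, freeze at -20°C and ship every Thursday on dry ice for storage at -80°C. A week at -20°C is a reasonable compromise for microRNA, provided the freezer doesn't auto-defrost.

Supply prelabeled kits with identical low-binding polypropylene tubes. Within 30 minutes of collection, the nurses should spin at 2,000 g for five minutes at room temperature, transfer the supernatant into three 0.6 mL aliquots without disturbing the bottom, and freeze immediately. Have them record collection time, freezing time and visible blood, plus the clinical red cell count if available.

Spread cases and controls across weekdays, and extract in balanced batches with a spike-in. Beforehand, put a temperature logger in their freezer and compare pooled CSF held there for a week with aliquots kept at -80°C.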